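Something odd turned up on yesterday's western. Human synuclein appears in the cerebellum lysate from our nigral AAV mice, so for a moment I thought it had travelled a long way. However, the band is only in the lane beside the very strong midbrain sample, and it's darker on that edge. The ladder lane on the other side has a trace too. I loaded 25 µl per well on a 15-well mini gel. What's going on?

This is almost certainly spillover from the midbrain well. A band that is darker on the adjoining edge, with a trace in the ladder lane too, points to sample escaping sideways. Many 15-well mini gels hold only about 15 to 25 µl per well, so yours were probably full or overflowing.

One more gel should settle it:

1. Load 10 to 12 µl per well, or use a 10-well gel if you need the volume. Take fresh aliquots of lysate.
2. Dilute the midbrain sample five to tenfold, since it has signal to spare.
3. Put the cerebellum several lanes away, with sample buffer in the wells between, and include uninjected brain if you have it.
4. Check that the well dividers are intact, load slowly with gel-loading tips, add the midbrain last and start the run promptly.
5. Take a long exposure as well as a short one, so that a blank lane is convincing.

If the cerebellar band disappears, you're done. If it persists evenly across the lane, look at the uninjected control. A band there suggests the antibody is detecting mouse synuclein. If that control is clean, suspect carryover during dissection or homogenisation, and prepare fresh cerebellum with clean tools before considering spread.

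Avoid quantifying yesterday's midbrain band, since that lane lost sample and may be saturated.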